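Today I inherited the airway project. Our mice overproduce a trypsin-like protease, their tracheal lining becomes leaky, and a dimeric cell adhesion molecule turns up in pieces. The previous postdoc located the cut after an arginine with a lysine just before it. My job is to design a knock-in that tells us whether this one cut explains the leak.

Trypsin-like enzymes depend heavily on the basic residue at P1, just before the bond they cut, and a basic neighbor is not necessarily a good substitute. So swapping that arginine for glutamine may remove most of the cutting while preserving bulk. I am tempted to take out the lysine as well, but I could gain almost nothing and end up with an effectively null mouse that leaks for a new reason. The lysine stays unless tracheal blots from protease-overproducing knock-ins show plenty of fragment.

What would convince me that the protein works? Good expression, junctional staining and dimers would not, because all can survive a severe functional defect. I need homozygotes on a normal background next to wild types, adhesion-molecule knockouts and protease knockouts, scored for survival, histology and tracer flux. If mine look like the adhesion knockout, the rescue cross is uninterpretable. If they look like the protease knockout, ordinary cleavage probably matters, and I should score rescue before those defects begin.

I am extrapolating from one protein, so I will request both knockout lines now.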